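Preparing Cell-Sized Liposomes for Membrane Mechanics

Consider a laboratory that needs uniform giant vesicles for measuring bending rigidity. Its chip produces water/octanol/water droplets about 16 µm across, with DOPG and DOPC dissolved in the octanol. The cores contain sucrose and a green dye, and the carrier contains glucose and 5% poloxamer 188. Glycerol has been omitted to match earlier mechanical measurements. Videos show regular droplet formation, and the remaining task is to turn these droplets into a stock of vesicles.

Test a small batch for dye retention before making the stock. Without glycerol, 5% poloxamer can rupture vesicles as the octanol separates, or dewets, possibly through interfacial tension gradients. Laboratories see anything from routinely intact vesicles to almost complete loss, for unknown reasons.

Add a fluorescent membrane label and count closed, dye-filled rings. Regular droplet formation does not establish survival, and detached oil appears after both success and rupture. If the vesicles hold their dye, keep the formulation.

If you find few vesicles, free oil and a bright background, try 0.1% w/v poloxamer outside and 0.02% inside, in 0.5 M glucose and 0.5 M sucrose respectively.

Persistent oil caps mean that separation has stalled. In salt-free solutions, try a droplet diameter 1.2 times the channel height, a mean speed near 1 mm/s and 30 seconds of residence. More lipid or negative charge also helps, so start with 25 mg/mL of 2:1 DOPG:DOPC. If caps remain, centrifuge at 2,000 × g for one minute. These working values come from one setup, so repeat the count after each adjustment.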